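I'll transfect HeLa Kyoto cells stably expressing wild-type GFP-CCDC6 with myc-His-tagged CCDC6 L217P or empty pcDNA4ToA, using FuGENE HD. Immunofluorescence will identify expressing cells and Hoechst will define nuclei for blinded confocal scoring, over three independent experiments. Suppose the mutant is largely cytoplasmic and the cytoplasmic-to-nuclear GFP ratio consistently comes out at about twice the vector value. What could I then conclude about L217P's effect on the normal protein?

Let's follow a wild-type GFP-CCDC6 molecule. Before transfection, it moves between cytoplasm and nucleus and pairs with other copies through its coiled coil. Over the following hours, mutant protein accumulates in the cytoplasm. As our molecule is made, swaps partners or emerges from mitosis, it can join a mutant and be held there. The mutant is still present at fixation, so prompt crosslinking should preserve that distribution.

Could the myc-His tag be what holds the pair back? It would have to block nuclear entry substantially, yet it adds only a few kilodaltons, has no recognised export signal and routinely accompanies proteins into nuclei. Our wild-type molecule tolerates the much larger GFP. A proline in a coiled-coil helix is a far likelier disturbance.

Might our molecule simply be responding to transfection or excess CCDC6? The vector cells share the FuGENE exposure, which covers the first. Excess protein would have to saturate nuclear import or retention enough to double the ratio, which is possible in the brightest cells but less likely across moderate expressers. Tagged wild-type CCDC6 at matched expression would formally separate dose from mutation.

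We could conclude that expressing L217P shifts wild-type GFP-CCDC6 towards the cytoplasm, acting dominantly on its localisation. The likeliest explanation is retention in mixed complexes, consistent with a dominant-negative effect. The doubled ratio does not mean that nuclear protein has halved, and we would need binding and functional assays to establish the association and any loss of nuclear activity.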